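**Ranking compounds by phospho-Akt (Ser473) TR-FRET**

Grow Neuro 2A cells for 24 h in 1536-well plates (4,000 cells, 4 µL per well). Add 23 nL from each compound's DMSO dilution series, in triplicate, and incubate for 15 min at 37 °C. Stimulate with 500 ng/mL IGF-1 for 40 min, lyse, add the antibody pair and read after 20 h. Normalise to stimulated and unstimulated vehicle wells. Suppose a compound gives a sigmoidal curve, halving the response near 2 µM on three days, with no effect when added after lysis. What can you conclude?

The signal reports how much Akt is phosphorylated at Ser473 at the moment of lysis, scaled between the unstimulated and IGF-1-stimulated controls. A sigmoidal fall that repeats on three days is a reliable concentration-dependent effect. Because adding the compound after lysis does nothing, it is not simply quenching fluorescence or disrupting the antibody pair, and it must act while the cells are intact.

Could the DMSO be disturbing the cells? Adding 23 nL to 4 µL gives about 0.6%, which cultured cells generally tolerate for the 55 minutes involved. Every point in the dilution series also receives the same volume, as do the vehicle wells that define the scale. Any small solvent effect is therefore shared across the plate and cannot create a curve that follows compound concentration.

The exposure is too short for reduced proliferation to explain the fall, and the 20 h wait takes place in lysate, after signalling has stopped. The value is a cellular potency, so it includes entry into the cell and action at any step controlling this phosphorylation, such as the receptor, PI3K, mTORC2 or Akt itself.

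You can conclude that the compound inhibits IGF-1-stimulated Akt Ser473 phosphorylation in Neuro 2A cells, with an IC50 of about 2 µM under these conditions. Use that value to rank it against the other compounds tested in the same way.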